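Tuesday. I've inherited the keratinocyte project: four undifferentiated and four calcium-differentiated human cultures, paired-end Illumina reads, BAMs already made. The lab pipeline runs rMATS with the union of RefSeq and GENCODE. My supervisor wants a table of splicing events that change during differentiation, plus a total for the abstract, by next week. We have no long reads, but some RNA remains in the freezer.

That total will depend on the GTF. rMATS constructs its comparisons from annotated isoforms, and this union must hold plenty that keratinocytes don't express. I expect a longer list, with extra true events alongside structures that aren't there. Entries in wholly silent genes should matter little. My worry is those sharing junctions with expressed transcripts. Tightening P won't clear them all, since it never asks whether both paths exist.

So most of my effort goes into junction evidence. I'll pool all eight cultures, so that differentiation-specific forms survive, and require split reads at every defining junction of each path. For a cassette exon, that means three separate counts.

I'll also run the existing BAMs against a gently trimmed GTF containing anything supported in either state. After matching coordinates, with label swaps allowed, I'll flag union-only calls and retain those with support.

I can't predict the false share, so I'll calculate unsupported over significant calls for both runs, at minimums of one, three and ten reads. Nobody has validated this as a filter, so the frozen RNA goes to RT-PCR on the main findings.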